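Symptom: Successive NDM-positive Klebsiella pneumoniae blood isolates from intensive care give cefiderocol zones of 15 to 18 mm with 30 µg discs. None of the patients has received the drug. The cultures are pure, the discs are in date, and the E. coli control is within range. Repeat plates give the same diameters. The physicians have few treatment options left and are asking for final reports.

Likely cause: The isolates may be resistant, but discs frequently overcall cefiderocol resistance in NDM producers, even below the area of technical uncertainty (ATU). Agar iron, disc brand and minimum inhibitory concentrations (MICs) near the breakpoint probably contribute. Repeating the disc repeats any bias, and a passing control does not exclude it.

Action: Tell the physicians that the results are pending. Send every isolate with a resistant or ATU zone for broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Use 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. The MIC is the first well showing only faint haze or a button under 1 mm. Report ≤2 mg/L as susceptible and higher values as resistant, after checking your current table. More than half may prove susceptible, but some resistance is real.

Prevention: If most discs need confirmation, make microdilution the primary test. Few disc and agar combinations have been assessed, so compare yours with MICs and have a reference laboratory check some disagreements.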